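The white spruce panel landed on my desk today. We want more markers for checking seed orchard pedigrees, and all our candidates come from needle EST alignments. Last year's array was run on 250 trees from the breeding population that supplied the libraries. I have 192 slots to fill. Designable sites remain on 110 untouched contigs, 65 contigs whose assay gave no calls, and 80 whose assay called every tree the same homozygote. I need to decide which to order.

My first instinct is to reuse the 80, since their assays ran beautifully. But a marker has to both work and vary: yield equals assay success times the polymorphic fraction of successful assays. Those 80 alignments have each predicted variation that 250 relevant trees did not show. Their other sites may rest on the very same bad reads or rare haplotype.

The 65 failures tell me little about their alignments. An oligo probably hit an intron or an unseen variant, which I can escape by moving elsewhere.

So I will take all 110 untouched contigs and all 65 failed ones, avoiding the old oligo positions. Only the last 17 slots go to monomorphic contigs, preferably at sites with at least three minor-allele reads from different trees. If last year's yield was around half, I should allow two assays per marker for the first 175 slots and three for the rest.

These expectations have slender support and may not transfer exactly to spruce. I will calculate both rates by group afterwards, with binomial intervals.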